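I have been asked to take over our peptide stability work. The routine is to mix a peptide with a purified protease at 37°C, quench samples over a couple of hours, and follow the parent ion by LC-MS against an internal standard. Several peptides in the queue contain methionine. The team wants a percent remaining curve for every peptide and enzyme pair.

What should "remaining" mean? The question concerns proteolysis, so I must count everything with an unbroken backbone, including methionine sulfoxide forms. Those can grow to almost half the material over an incubation this long. The parent ion alone could give me a convincing half-life for something that was never cut.

Could I just subtract a tube without protease? No, because oxidation may vary with the enzyme preparation. The cause is unsettled, so I need to see what happens in the actual reactions.

I'll begin with full scans of the earliest and latest samples, looking for fragments and for gains of 16 or 32 Da. Unless oxidation is negligible, those ions go into the acquisition method, 16/z above the parent for each oxygen. Sulfoxides tend to elute sooner, so they need their own integration windows.

Keeping the charge states fixed, I'll calculate R = (unmodified + oxidized areas)/standard area, plot 100 × R(t)/R(0), and list the oxidized share separately. Only a falling total gets a decay fit. If it falls without fragments, I'll look into adsorption or other modifications first.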